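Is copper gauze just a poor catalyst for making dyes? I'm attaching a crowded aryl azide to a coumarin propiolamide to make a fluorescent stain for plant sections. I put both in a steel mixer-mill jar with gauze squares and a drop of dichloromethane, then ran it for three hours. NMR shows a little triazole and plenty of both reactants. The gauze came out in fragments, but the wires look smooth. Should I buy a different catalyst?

Results like yours can arise when milling breaks the gauze without releasing much active Cu(I), and the run ends while the crowded partners are still reacting.

Try one equivalent of sodium ascorbate and 6–8 h before buying anything. A reductant sounds backwards, since the metal has to be oxidized, but it may free Cu(I) from surface oxide and keep it reduced. That mechanism is unproven. The early yield can nevertheless be around threefold higher, with much more product forming over the following hours.

First check your azide's heat and impact stability, and remove any sodium azide, which forms explosives with copper or dichloromethane. Rinse the gauze with 1 M HCl, water and acetone, then dry it. For 0.025 mmol of alkyne, use 1.5 equivalents of azide, 5 mg of ascorbate and gauze at eight times the alkyne's weight. Add 0.23 µL of dichloromethane per milligram of solids, counting the gauze, and shake at 30 Hz.

Few substrates have been tried, so run an ascorbate-free jar too. Compare them by internal-standard NMR at 3, 6 and 8 h. Etched wires are an encouraging sign, but let the spectra decide.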